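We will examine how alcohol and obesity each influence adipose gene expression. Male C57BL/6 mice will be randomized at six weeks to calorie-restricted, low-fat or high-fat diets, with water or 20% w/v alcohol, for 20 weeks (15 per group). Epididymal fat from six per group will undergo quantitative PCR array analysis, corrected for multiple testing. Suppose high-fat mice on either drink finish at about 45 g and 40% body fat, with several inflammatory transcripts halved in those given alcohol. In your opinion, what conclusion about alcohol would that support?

The first thing I would consider is what the drink does besides delivering ethanol. At 20% w/v it supplies about 1.4 kcal/ml, so a rough intake of 2 to 3 ml daily could replace a fifth to a quarter of the calories from food. Less dietary fat could contribute to lower inflammation. However, these mice would still be eating a fat-rich diet and becoming equally obese, so displacement is a possible route for the effect and does not negate it.

The taste can also suppress drinking, but dehydration or underfeeding severe enough to explain the result is hard to reconcile with reaching the same 45 g and 40% fat. Finally, whole fat pads contain immune cells, and a halving could readily reflect fewer macrophages as well as less expression per cell. That affects the mechanism you can claim.

I would conclude that chronic alcohol drinking lowers these inflammatory transcripts in epididymal fat of obese male mice, without reducing body weight or overall adiposity. This is consistent with dampened adipose inflammation, although it does not establish direct action on adipocytes or a health benefit. Food and fluid records, pad weights and F4/80 staining would help explain how it happens.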